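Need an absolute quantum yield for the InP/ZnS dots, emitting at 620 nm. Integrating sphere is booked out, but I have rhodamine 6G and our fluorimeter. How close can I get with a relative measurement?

You can get within about 10% of the true value (say 50 ± 5%), provided the fluorimeter has a good emission correction. Without one, the error can reach tens of percent, because detector sensitivity changes between rhodamine's emission near 555 nm and yours at 620 nm.

Use fresh rhodamine 6G in absolute ethanol, taking its yield as 0.95. Excite both dye and dots at 490 nm, which avoids any correction for lamp intensity. Make four or five dilutions of each, with absorbances from 0.02 to 0.10 at that wavelength in 1 cm cuvettes. Record emission from 500 to 780 nm with identical settings, using slits of about 2 nm and keeping the detector in its linear range.

Subtract the solvent blanks, apply the emission correction, and plot integrated intensity against absorbance. Your yield is 0.95 times the ratio of slopes (dots over dye), times the squared ratio of solvent refractive indices (again dots over dye). That last factor is 1.21 for toluene, 1.02 for hexane and 0.96 for water.

Absorbance is usually the weakest measurement, since a baseline error of 0.002 is 10% of your lowest point. Use the same cuvette in both instruments and check that the dots read zero beyond 750 nm. If they don't, spin out any aggregates and rerun the blank. Measure soon after diluting, as dots can lose ligands and dim, which shows up as a lower yield in the weakest solutions.

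If you doubt the correction file, borrow some rhodamine 101 (about 0.91 in ethanol) or sulforhodamine 101. Both emit closer to your dots, so much of the detector error cancels, and recovering the known yield of either against rhodamine 6G tests your whole procedure.

Report the result as a relative determination, giving the standard, solvents and excitation wavelength. That is acceptable for most papers, though a value above about 90% deserves confirming when the sphere is free.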